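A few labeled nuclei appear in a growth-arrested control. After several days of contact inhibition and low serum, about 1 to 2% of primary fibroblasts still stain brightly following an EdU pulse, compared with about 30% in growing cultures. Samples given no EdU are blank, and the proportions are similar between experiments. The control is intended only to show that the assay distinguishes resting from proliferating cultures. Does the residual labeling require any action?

No action is needed. Residual labeling of 1 to 2% is normal for primary fibroblasts after contact inhibition and low serum, because a few cells still enter S phase. Your blank no-EdU samples show that the signal depends on incorporation, and a reproducible 15- to 30-fold drop clearly demonstrates that the assay distinguishes resting from proliferating cultures.

Keep the protocol, use the same pulse length and scoring threshold for both conditions, and report both percentages as measured, describing the control as growth-arrested or largely quiescent.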